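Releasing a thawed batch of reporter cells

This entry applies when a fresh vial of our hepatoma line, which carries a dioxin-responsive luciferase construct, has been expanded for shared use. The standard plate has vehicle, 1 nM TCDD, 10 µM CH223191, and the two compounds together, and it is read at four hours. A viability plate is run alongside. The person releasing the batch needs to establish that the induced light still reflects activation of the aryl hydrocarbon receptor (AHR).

Most people would simply check that the antagonist removes much of the induced signal, and that is the right test here.

That reading becomes unsafe with agonists that resist CH223191. SU5416 at 100 nM, for example, can read nearly as high with 10 µM antagonist as without it, although its activity requires AHR. Such ligands need their own titrations and a genetic test. Our plate uses 1 nM TCDD, which CH223191 is known to inhibit in short hepatoma assays, so proceed as usual.

1. Seed all wells evenly and match their solvent concentration, because cell number and solvent both affect light output.

2. Dose all four groups, following the lab's TCDD handling and waste rules. The antagonist-only group is needed to reveal any change in baseline.

3. Read at four hours, so that the result is comparable with earlier batches.

4. Confirm that TCDD alone is well above vehicle. Without clear induction, a percentage of inhibition means little.

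5. Check the viability plate, since dying cells also give less light.

6. Calculate the retained fraction as (combination − antagonist alone) / (agonist alone − vehicle). This compares each response with its own baseline. Expect a clear fall.

7. Repeat on independent days and record the mean with a confidence interval, because wells on one plate do not capture day-to-day variation.

8. Release the batch if induction and inhibition are clear and the cells are healthy. No knockout comparison is needed for this purpose. If TCDD is not inhibited, check the antagonist stock, dilutions and cells, since that points to an assay fault.

A pass establishes blockade of TCDD only. Findings on resistant ligands such as SU5416 are limited and vary between labs, so anyone bringing a different agonist to these cells should check its sensitivity by titration.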